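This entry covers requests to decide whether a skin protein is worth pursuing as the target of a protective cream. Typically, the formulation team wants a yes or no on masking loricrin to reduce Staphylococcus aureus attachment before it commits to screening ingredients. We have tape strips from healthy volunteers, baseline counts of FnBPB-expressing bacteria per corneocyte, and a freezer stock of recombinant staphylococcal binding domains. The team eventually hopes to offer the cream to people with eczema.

Most people would first coat the corneocytes with FnBPB's own N2N3 domain and reject the target if counts held steady. That could end a sound project. This domain can leave adherence unchanged while producing clumps, possibly because it covers host ligands but then binds FnBPB on the bacteria.

1. Look up whether the adhesin or its relatives promote aggregation or biofilm accumulation. FnBPB does, so expect little inhibition from its own domain, even in PBS without added zinc.
2. Base the decision on the ClfB N2N3 domain. This choice matters most, because ClfB also binds loricrin and can reveal inhibition that the FnBPB domain hides.
3. Include buffer, the FnBPB domain and the nonbinding ClfA domain. Match protein molarities so that dose cannot explain differences.
4. Use bacteria lacking redundant adhesins, since other attachment routes obscure blocking. Add an adhesin-negative strain to measure background.
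5. Divide each volunteer's sample among all treatments, because baseline binding varies between people. Use at least three volunteers.
6. Apply 6 µM protein for 40 minutes at room temperature. Wash away free protein, then add bacteria for one hour at 37 °C.
7. Count at least ten cells per condition on coded slides, and calculate 100 × treated mean / buffer mean for each volunteer. Record the fraction of bacteria in clumps too, because totals cannot show a change in how bacteria attach.
8. Read both measures together. Steady counts with new clumps leave the target open. Steady counts without clumps call for an activity check and titration.
9. Test suspected bridging by seeing whether immobilised FnBPB domain captures only adhesin-positive bacteria. The explanation is unproven and rests on limited evidence.

Advise keeping loricrin as a candidate if ClfB inhibits and ClfA does not. State that ClfB has other ligands, so this does not single out loricrin. Pilot the comparison on eczema corneocytes before extending the advice, because they expose additional corneodesmosin.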